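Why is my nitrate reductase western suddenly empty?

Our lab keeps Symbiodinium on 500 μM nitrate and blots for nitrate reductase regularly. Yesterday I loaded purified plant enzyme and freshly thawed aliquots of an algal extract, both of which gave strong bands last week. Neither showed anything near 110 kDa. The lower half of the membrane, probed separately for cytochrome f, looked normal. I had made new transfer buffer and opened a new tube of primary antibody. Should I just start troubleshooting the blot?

Yes, troubleshoot the blot.

There is a biological reason for empty lanes in these algae. Cells harvested during steady growth on plentiful nitrate can contain too little enzyme to see, and the remedy then is nitrogen starvation followed by a few hours of nitrate in the light. But your very same extract gave a strong band last week, and your purified standard has disappeared too. Culture conditions cannot explain either loss. Work through the usual checks in this order.

1. Stain the membrane for total protein and inspect the large ladder bands. Stain the gel too if you kept it. Cytochrome f is only about 32 kDa and can transfer well when a 110 kDa protein stays behind.
2. If large proteins are missing from the membrane, remake the transfer buffer. Check its methanol content, the transfer settings and the contact between gel and membrane.
3. If transfer looks good, check the new primary antibody's identity, dilution and storage. Confirm that the secondary matches its host species.
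4. Spot purified enzyme onto two membrane strips. Probe one with the new primary and the other with the old, if any remains. A signal with only the old tube points to the new antibody.
5. If neither strip develops, test the secondary and detection reagents directly, unless those same solutions worked for cytochrome f. Try fresh standard as well, in case storage damaged your samples.
6. Correct the fault and rerun the standard beside another aliquot of the algal extract.

Once both bands return, quantify as you normally would, dividing the background-corrected nitrate reductase signal by cytochrome f. If only the standard returns, look for degradation of the stored extract. Record yesterday's run as a technical failure, and leave your culture routine as it is.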